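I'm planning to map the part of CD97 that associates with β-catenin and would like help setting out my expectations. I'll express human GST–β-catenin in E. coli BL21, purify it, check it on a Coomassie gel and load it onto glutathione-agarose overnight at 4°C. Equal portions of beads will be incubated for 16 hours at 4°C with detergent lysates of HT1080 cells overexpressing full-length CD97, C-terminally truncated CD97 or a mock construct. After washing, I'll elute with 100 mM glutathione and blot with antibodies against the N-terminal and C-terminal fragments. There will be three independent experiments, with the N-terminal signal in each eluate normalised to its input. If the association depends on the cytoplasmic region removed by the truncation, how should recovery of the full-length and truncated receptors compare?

Your readout is indirect, because CD97 cleaves itself and the extracellular N-terminal fragment is recovered through its noncovalent attachment to the membrane-spanning fragment. Input normalisation corrects for expression, but would not cancel a difference in how well those fragments stay together. To mimic lost binding, the truncation would have to free much of the N-terminal fragment. That seems unlikely in mild detergent, since the extracellular GAIN domain holding them together is unchanged. Similar cleavage and glycosylation patterns in the inputs would be reassuring.

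The C-terminal antibody cannot provide a fair comparison if the truncation removes its epitope, so you are right to quantify the shared N-terminal signal. Also, mock lysate shows endogenous and antibody background, but not how much overexpressed receptor sticks to GST or agarose. Such sticking would probably narrow the difference rather than create it, and GST-only beads would define that floor.

If the association needs the deleted region, expect clearly higher eluate-to-input recovery for full-length CD97, with both fragments in its eluate, and truncated receptor recovery near background. A faint residual band could be endogenous CD97 or nonspecific binding. That result would show that the region is required for association, although not that it is sufficient or binds β-catenin directly, since lysate proteins could bridge them.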